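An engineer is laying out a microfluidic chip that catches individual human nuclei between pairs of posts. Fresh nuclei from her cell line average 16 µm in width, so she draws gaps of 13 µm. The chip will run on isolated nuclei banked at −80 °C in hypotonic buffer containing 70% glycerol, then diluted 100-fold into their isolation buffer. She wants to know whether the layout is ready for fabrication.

**1. Are the gaps likely to hold the banked nuclei?**

Many may slip through. Nuclei can remain shrunken after this storage even when returned to their original buffer. A planning width is 0.74 × 16 ≈ 12 µm, which is already below the gap. Height may fall to about 0.67 of its fresh value, which matters for any opening beneath a trap.

**2. What should determine the final gap?**

The width distribution of thawed nuclei should, particularly its small end. She should compare at least 20 fresh and 20 banked nuclei from one isolation in running buffer, recording width and height separately, and recheck at the time after thawing when loading would occur. Channel clearances are added to the corrected sizes. A broad distribution may call for several trap sizes.

**3. Why is multiplying by the factors insufficient?**

They have a narrow basis and describe nuclei adhering to glass. Flowing nuclei may be rounder, and her line may respond differently. She should therefore take her measurements in suspension before ordering the mould.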